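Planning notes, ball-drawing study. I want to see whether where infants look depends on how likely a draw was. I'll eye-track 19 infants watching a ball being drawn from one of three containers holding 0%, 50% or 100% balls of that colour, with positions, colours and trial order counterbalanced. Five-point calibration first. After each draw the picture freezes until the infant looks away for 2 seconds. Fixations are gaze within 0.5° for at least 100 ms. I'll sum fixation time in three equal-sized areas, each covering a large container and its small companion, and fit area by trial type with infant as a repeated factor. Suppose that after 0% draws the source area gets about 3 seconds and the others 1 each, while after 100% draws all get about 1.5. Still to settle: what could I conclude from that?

Let's imagine our conclusion proved wrong and trace back why. Could summing time have manufactured the preference? Longer trials would inflate all three areas together. Here the totals are similar, 5 and 4.5 seconds, while the source's share goes from a third to 60%. A few very long lookers could drive those means, which individual proportions would reveal, but overall duration doesn't explain the redistribution.

Could calibration error or the strict fixation filter do it? They would have to move or discard gaze selectively by trial type and source. With large areas and counterbalanced positions, that's unlikely.

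What counterbalancing can't separate is that an impossible ball also mismatches its source's colour. If ball and contents remain visible together, contrast could attract gaze. If the contents are hidden, the response must rely on memory. This limits the mechanism we can claim, although the difference in gaze remains real.

So, given a reliable interaction, we'd conclude that where infants look depends on the outcome: they concentrate on the source area after impossible draws and spread their looking evenly after certain ones. That fits detection of an unexpected outcome. It doesn't by itself establish graded probability reasoning or a search for explanations, which would need rare but possible draws with visual contrast matched.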